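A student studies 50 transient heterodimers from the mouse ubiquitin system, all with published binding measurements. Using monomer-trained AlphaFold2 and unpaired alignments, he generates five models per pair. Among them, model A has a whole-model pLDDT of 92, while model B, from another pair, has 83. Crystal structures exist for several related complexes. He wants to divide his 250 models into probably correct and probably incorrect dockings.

**Question 1. Is A more likely to be docked correctly than B?**

Those numbers say very little, because incorrect complexes usually contain well-folded chains. Interface pLDDT and pTM are much more useful and perform similarly, but interface energy generally separates near-native from wrong models better still. Interface pLDDT approaches it in recognising high-accuracy models and falls behind on medium-accuracy ones. Energy probably succeeds because wrongly placed chains often barely touch.

**Question 2. What should he calculate?**

First, he relaxes every model with Rosetta FastRelax to stop clashes dominating the score. He constrains backbone and side chains to their starting coordinates and turns constraint ramping off. He includes input side chains and extra rotamers (-ex1, -ex2), and allows hydrogen optimisation and His/Asn/Gln flips.

Second, he runs InterfaceAnalyzer with REF15 and sorts by cross-interface energy, most negative first. This is the deciding score, and roughly −16 Rosetta units or lower indicates a probably correct pose. IRAD, with a cutoff near −128, works about as well.

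Third, he averages pLDDT over residues within 4 Å of the other chain, assigning zero if there are none. A value above about 84, or pTM above 0.8, adds support. Passing on both energy and confidence is best, but if B has good energy, middling confidence alone should not remove it.

**Question 3. How far can he trust the division?**

Findings from different labs are mixed, and energy depends on interface size and relaxation protocol. He should process the related solved complexes identically, counting medium or high CAPRI accuracy as correct. He then compares energy with confidence, chooses thresholds that maximise sensitivity plus specificity, and bootstraps by complex. Finally, he confirms that energy still beats interface area after removing models without contacts. The advantage is not established for ranking within one pair, detecting binding, obligate complexes or AlphaFold-Multimer.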